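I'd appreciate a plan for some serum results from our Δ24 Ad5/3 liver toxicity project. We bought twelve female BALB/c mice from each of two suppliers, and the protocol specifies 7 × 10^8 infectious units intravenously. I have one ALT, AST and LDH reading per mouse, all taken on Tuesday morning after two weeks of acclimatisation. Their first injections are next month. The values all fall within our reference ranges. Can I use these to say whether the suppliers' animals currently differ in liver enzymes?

Yes, one sample per mouse is appropriate for this comparison. A lone bleed becomes misleading after intravenous virus, when it can miss either the early rise associated with capsids killing Kupffer cells or the later injury linked to viral gene expression. Your mice have not been injected yet, so neither process is under way, and Tuesday's readings are ordinary baselines.

Start by checking the sample notes for haemolysis, which raises AST and LDH. Plot the individual values by supplier and look for cage effects. For each enzyme, apply Welch's t-test to the log values and report the ratio of geometric means with its 95% confidence interval. If cage mates cluster, account for cage in the analysis. Judge the interval against a difference that would matter to you, since a nonsignificant result does not prove equivalence. Then randomise to treatment within each supplier.

Once dosing begins, sample at both about 12 and 48–72 hours. Check those times in a pilot, as the course after injection is not consistent across laboratories.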